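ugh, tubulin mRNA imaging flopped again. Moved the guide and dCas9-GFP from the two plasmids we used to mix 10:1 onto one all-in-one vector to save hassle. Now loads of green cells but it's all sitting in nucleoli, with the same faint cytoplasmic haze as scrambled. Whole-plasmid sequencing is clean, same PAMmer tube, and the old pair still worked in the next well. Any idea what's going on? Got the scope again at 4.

My bet is too much dCas9-GFP for the amount of guide. Assuming your 10:1 favoured the guide, the single vector has forced that to 1:1, and unloaded dCas9 collects in nucleoli. One U6 cassette often can't keep up with a strong promoter like CMV, so even an abundant mRNA can look like scrambled. The clean sequence and working neighbour well clear mutations and the PAMmer.

1. At 4, compare the dimmest green cells with equally dim scrambled cells, resetting the exposure for them. Cytoplasmic signal above scrambled there points to excess protein. If the old-pair well is still healthy, use it for today's data, since a new transfection won't be ready.
2. Next transfection, use the all-in-one at your old dCas9 plasmid amount and add the old guide plasmid to restore about 10:1. Keep total DNA and PAMmer as before, and run the old pair alongside. Rescue would confirm that guide is limiting.
3. Include a well with that reduced all-in-one dose plus empty vector. If that works too, overexpression was the main problem. If only extra guide helps, the built-in cassette isn't supplying enough, either from copy number or interference from the neighbouring promoter.

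If neither works, compare the two maps for differences in localisation signals or guide scaffold, which a correctly built plasmid can still have.

For a lasting single-vector fix, use three to six copies of the whole guide cassette (U6, spacer, scaffold and terminator), ideally with Tet-inducible dCas9 kept low. The best number depends on your setup, so check that nucleoli dim and cytoplasmic signal beats a copy-matched scrambled. Repeats recombine, so assemble with unique linkers and use a recombination-deficient strain. Honestly, for now I'd just make a big 10:1 premix of the old pair and aliquot it, which saves the same hassle.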